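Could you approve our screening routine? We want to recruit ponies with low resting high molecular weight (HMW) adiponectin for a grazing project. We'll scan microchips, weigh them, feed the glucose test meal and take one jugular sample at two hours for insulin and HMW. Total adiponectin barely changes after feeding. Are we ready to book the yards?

You're using the behaviour of a whole to predict that of one piece, and pieces can change without the whole showing it. Seedlings moved to the herbicide fluridone gain branches on old root and form fewer on new root, sometimes leaving the tally unchanged. Your total is that tally, and HMW is one stretch of root. If it climbs after the meal, you will turn away the very ponies you want.

It does climb, typically by 20–50% at two hours, though nobody knows why. Post-test values can't be judged against a resting cutoff, so add a draw before you book. Have owners withhold hay and concentrates for at least three hours, take HMW immediately before the glucose, and keep the later sample for insulin.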